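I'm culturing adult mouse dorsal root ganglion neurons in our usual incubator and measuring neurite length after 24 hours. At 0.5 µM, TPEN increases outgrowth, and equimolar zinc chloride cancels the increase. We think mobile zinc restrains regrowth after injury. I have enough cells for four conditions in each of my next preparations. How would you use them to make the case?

Use them for vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I), first titrating for neuronal survival. PSP-2 crosses membranes and is selective for Cu(I). You need it because incubator oxygen lets TPEN take even well-buffered Cu(I) and retain it as Cu(II). Your zinc chloride would stop that too, so the reversal fits either metal. If PSP-2 boosts outgrowth and copper loading cancels the boost, copper is implicated and TPEN can't establish your zinc claim. If PSP-2 lowers copper without changing outgrowth, pursue zinc with imaging or transporter manipulation.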